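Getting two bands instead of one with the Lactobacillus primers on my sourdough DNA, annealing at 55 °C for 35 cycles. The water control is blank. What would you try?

I'd run an annealing gradient from 56 to 64 °C and drop to 28 or 30 cycles, since nonspecific priming is the likeliest cause. Use a hot-start polymerase, 1 to 10 ng of template, and a pure Lactobacillus control if available.

- If the extra band fades with temperature, use the highest setting that keeps the expected band strong.
- If both persist and your primers span the 16S to 23S spacer, both are probably real, because lactobacilli carry spacers of different lengths.
- If flour-only DNA gives the extra band, suspect wheat DNA. Spin the suspended dough gently to remove solids before pelleting the cells.
- If only fewer cycles removes an upper band, it was probably a heteroduplex.

Should it remain unexplained, cut out both bands and sequence them.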